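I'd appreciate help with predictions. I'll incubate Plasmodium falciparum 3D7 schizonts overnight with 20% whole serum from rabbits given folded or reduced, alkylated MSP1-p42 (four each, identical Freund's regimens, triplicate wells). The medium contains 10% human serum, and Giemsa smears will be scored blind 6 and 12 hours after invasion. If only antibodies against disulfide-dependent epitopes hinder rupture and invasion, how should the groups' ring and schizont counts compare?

Let's start with what the two immunogens present. Folded p42 retains the disulfide-bonded, EGF-like domains of its C-terminal p19 region, while reduction and alkylation destroy those conformational epitopes. Both groups may make plenty of antibody, but on our assumption only the folded group should make much that inhibits.

Now we can ask what the assay relies on. Standard culture was developed with human red cells in compatible human serum, which nourishes parasites without lysing or clumping their hosts. Our medium keeps that nutritional support, but rabbit serum isn't automatically so inert. It brings complement, natural antibodies against human red cells and possibly inflammatory components from Freund's adjuvant. At 20%, could these delay rupture or clump merozoites?

They could shift the baseline, but both groups receive the same concentration of serum from the same species after the same adjuvant regimen. To create our difference, the effect would have to track antigen folding across the rabbits, and we have little reason to expect that. To erase it, the serum would have to abolish most invasion in both groups. Rabbit serum is generally workable in short invasion assays, particularly after routine heat inactivation and adsorption against the donor red cells, so modest shared inhibition is more likely. Preimmune serum would show its size.

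We should also consider whether blocked schizonts remain countable. Some will rupture late or degenerate, which could narrow the schizont difference by 12 hours. However, new rings cannot become schizonts that quickly in a roughly 48-hour cycle, so the stages remain distinct.

We therefore expect fewer rings and more residual, unruptured schizonts with the folded-p42 sera. The reduced, alkylated group should show more rings and few remaining schizonts, much like a nonimmune rabbit serum control. The ring deficit should appear at both times, with the schizont excess probably clearest at 6 hours.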